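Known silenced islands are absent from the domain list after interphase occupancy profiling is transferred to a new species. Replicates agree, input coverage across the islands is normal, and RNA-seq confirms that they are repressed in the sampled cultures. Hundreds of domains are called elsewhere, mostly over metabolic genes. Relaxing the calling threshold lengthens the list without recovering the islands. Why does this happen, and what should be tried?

Most likely, the islands are protein-bound but depleted from the interphase. Silencer domains score positive in E. coli but can score negative in other species, as Rok regions do in Bacillus subtilis, probably because the complexes partition elsewhere. A caller that seeks only enrichment misses them however loose its threshold. The sign must be established for each species, so first plot interphase over input and polymerase ChIP separately, and check whether the called metabolic genes are expressed.

1. If the islands form sustained troughs, multiply the scores by -1, recompute the thresholds and call negative domains separately. Require low transcription and depletion before polymerase subtraction, which can itself create troughs at active genes. Validate them before treating depletion as binding. Keep the positive domains too if their genes are quiet, as they may reflect a different protein.

2. If the called genes are highly expressed, suspect residual polymerase. Rifampicin sensitivity and antibody recognition both vary between species. Confirm ChIP enrichment at strong promoters, titrate rifampicin from the usual 150 µg/mL for 10 minutes, and refit the subtraction. A tagged polymerase subunit can replace a poor antibody.

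3. If the islands are enriched until subtraction, the correction is removing them. Check for antibody cross-reactivity or trapped polymerase, using a mock IP to assess nonspecific recovery, and compare calls without subtraction.

4. If the islands are flat throughout, their proteins may crosslink poorly. Compare 5, 10 and 20 minutes in 1% formaldehyde by qPCR at a few islands before sequencing again.

The best independent test is ChIP against the likely silencer, such as an H-NS, MvaT, Lsr2, Rok or MucR homologue. If it binds the islands, use ChIP-seq to map them. If it does not, remember that they could be off through local repressors or missing activators, with no extended protein coat to detect.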